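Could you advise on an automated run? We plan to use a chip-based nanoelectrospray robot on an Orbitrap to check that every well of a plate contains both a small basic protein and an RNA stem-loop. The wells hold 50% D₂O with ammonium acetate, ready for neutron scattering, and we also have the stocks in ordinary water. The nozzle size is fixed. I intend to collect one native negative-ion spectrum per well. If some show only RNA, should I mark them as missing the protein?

Check those wells in positive mode first. With unbuffered water and 10–15 µm emitters, D₂O suppresses the negative ions of many proteins while RNA stays visible. A small basic protein loses roughly tenfold in signal-to-noise at just 25% D₂O, so a correctly filled well could look incomplete. Ammonium acetate reduces sodium adducts on an isolated protein, but the size of the suppression across buffers and instruments isn't established. Measure it on your robot as follows.

1. From your stocks, make the same mixture in H₂O and in 50% D₂O, with equal buffer and analyte concentrations.
2. Spray both in negative mode with the same nozzle type and settings.
3. Divide the protein's signal-to-noise in H₂O by its value in D₂O.
4. Allow for isotope broadening, which alone can give a ratio near two at 25% D₂O. A ratio far above what broadening explains shows that the solvent is distorting your readout.

Program the robot to acquire both polarities, and score each well for RNA from the negative scan and for protein from the positive scan.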